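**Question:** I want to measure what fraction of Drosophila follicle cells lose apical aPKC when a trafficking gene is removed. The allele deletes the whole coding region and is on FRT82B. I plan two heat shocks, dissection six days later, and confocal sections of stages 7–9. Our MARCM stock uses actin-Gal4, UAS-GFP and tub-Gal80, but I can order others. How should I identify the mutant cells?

**Best answer:** People usually ask whether the allele retains some activity, but a complete deletion disposes of that.

Think instead about letting a single visible sign certify what each object is. If something else can generate the sign under your conditions, you'll count too many and attribute the impostors' qualities to the real thing. The Legiolert water test has this weakness: cloudy wells are read as Legionella, although other bacteria can cloud them and make disinfection seem ineffective.

For you, normal cells labelled as mutant would make the deletion seem ineffective. With your MARCM stock, cells retaining Gal80 can express GFP from stage 6 onward, probably because the driver becomes too strong. The evidence doesn't say how often, but your whole window is exposed.

Keep that stock for chambers before stage 6, and order FRT82B with ubiquitin-driven nuclear GFP, scoring clones by its absence. Then guard against the opposite error, since pipetting damage can remove both GFP and aPKC from healthy-looking cells, manufacturing your phenotype. Separate ovarioles gently with needles, and pipette only after fixation, with 1000 µl tips. Look for twin spots, disregarding the naturally brighter polar and stalk cells, and distrust patches with residual GFP or dimmed nurse cells beside them. Process ovaries that cannot form clones in exactly the same way, to see how often your handling creates false ones.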